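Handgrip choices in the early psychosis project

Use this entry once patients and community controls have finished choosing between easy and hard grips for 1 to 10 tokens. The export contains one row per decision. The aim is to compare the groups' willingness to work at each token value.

1. Count participants who always choose hard, by group. They can be around three times as common among patients, exaggerating low-reward effort and hiding others' high-reward deficit.
2. Compare those counts using Fisher's exact test. Results differ across labs, so check ours.
3. Report the same model with and without them, prespecifying which is primary. Random effects alone may not absorb them.
4. If conclusions differ, report both their frequency and the contrast among flexible responders, because exclusion selects on the outcome and itself shifts the means.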